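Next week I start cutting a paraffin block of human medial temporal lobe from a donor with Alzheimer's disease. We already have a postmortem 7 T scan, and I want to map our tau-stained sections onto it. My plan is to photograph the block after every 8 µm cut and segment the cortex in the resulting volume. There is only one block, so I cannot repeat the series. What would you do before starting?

Tune the illumination on one face containing cortex and white matter. Photographing straight on picks up tissue beneath the wax surface, while exact Brewster reflection mainly shows knife lines with little anatomy.

Begin with a broad lamp and the camera on opposite sides, each about 57° from normal, and a polarizer passing the s-polarized reflection. **Then lift the lamp a few degrees and point it down at the block, keeping the camera and polarizer fixed.** Try several heights without cutting. Choose the clearest cortical boundary with negligible buried tissue visible. Tolerate leftover lines, since lifting enough to erase them lets deeper tissue back in.

Clamp the lamp and identify cortex by its anatomy, because the shift can invert gray and white brightness. The evidence here is limited and qualitative, so check boundaries against stained sections and look for depth smearing in orthogonal views.

Use a telecentric lens and an affine grid calibration to correct foreshortening. Align frames along the microtome's travel and filter the remaining stripes. Finally, register the scan to the stack in 3D and match the tau sections in 2D.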